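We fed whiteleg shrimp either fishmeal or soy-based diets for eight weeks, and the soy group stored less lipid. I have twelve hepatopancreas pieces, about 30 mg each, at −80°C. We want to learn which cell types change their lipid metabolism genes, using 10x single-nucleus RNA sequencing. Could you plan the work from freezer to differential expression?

Your comparison depends most on recovering intact nuclei, so leave out the customary Tween-20. Frozen hepatopancreas releases nuclei as it thaws in buffer, and detergent can then damage them beyond use.

1. Drop each piece from dry ice into 1 mL of ice-cold buffer containing 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA.
2. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Allow no lysis incubation.
3. Strain through 40 µm and then 20 µm mesh, rinsing with 1 mL of buffer.
4. Add 3 mL of wash, made of the same salts and Tris with 40 U/mL RNase inhibitor. Spin at 500 g for five minutes at 4°C and resuspend in 600 µL of wash.

The evidence for omitting detergent is qualitative, so first stain a spare preparation and look for smooth, free nuclei. Then balance diets across processing days, sequence and annotate cell types. Sum counts per animal within each type and test diet effects, accounting for shared tanks.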